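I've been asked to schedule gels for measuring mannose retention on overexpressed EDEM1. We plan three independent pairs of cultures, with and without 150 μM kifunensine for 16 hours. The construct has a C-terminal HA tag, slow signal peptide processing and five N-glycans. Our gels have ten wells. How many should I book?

Six samples fit on one, but then band height would be my sole evidence for what changed. Anything else of similar mass would be silently included. It reminds me of taxadiene measurements in leaves, where a booster enzyme raises a native compound that overlaps the product's peak, and every replicate repeats the false gain.

My expected gain is 0.8–3.2 kDa of mannose, and the possible impostor is 2–4 kDa of uncleaved signal peptide. I could get tight error bars around an overestimate.

With this regimen, EDEM1 stays above its control even when stripped of N-glycans. Slower cleavage might be why, but whatever the cause, I can't call the whole shift mannose. Each pair therefore needs four lanes: denatured control and treated lysates, each with and without PNGase F. That makes twelve lanes plus markers, so I'll book two gels and keep each set together, digests adjacent. After confirming complete digestion, I'll subtract each digested gap from its undigested gap and average the three differences.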